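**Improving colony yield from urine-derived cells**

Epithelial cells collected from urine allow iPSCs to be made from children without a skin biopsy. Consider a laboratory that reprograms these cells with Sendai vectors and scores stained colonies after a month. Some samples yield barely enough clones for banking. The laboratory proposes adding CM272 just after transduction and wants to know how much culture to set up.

Omit CM272 and size the culture from untreated yields, or switch to episomal plasmids and treat after transfection. In fibroblasts, CM272 after Sendai can abolish colonies, probably because it induces interferon genes that block vector RNA replication. The drug cannot reprogram cells alone, so additional wells are unlikely to rescue anything.

Evidence is sparse, and extending it to urinary cells is precautionary. Measure OAS1, MX1 and MX2 after exposure. If they rise, assume the combination may yield nothing and restrict it to a small pilot.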